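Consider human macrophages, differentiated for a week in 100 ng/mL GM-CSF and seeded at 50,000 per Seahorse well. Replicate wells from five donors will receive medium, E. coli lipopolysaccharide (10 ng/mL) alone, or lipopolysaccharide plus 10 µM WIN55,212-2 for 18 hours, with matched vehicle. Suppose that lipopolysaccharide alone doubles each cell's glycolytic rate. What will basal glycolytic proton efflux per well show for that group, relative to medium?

Your per-well signal is the rate per cell multiplied by the number of working cells still attached, so I would first ask whether LPS changes that number. To erase a doubling, it would have to remove half the cells relative to medium, and even a 10% loss would leave a 1.8-fold rise. Week-old human macrophages divide little, adhere firmly and generally tolerate 10 ng/mL LPS for 18 hours. With no second inflammasome trigger, substantial pyroptosis is unlikely, and any toxicity from WIN55,212-2 would affect only the wells receiving it.

Respiratory CO2 also acidifies the medium, which could blur the change in raw acidification rate. However, glycolytic proton efflux already subtracts that contribution using oxygen consumption, so a shift in respiration should leave only a small error. Your 50,000 cells should also give a measurable signal in the usual assay medium.

You should see about twice the basal glycolytic proton efflux per well in the LPS-only group as in medium controls. Absolute rates will vary between donors, but the within-donor ratio should be near two, and normalising to cell counts should change it little.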